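When human monocyte-derived dendritic cells are matured with TNF-α in serum-containing medium with GM-CSF, IL-4 impairs their maturation. If you keep it at 25 ng/mL after differentiation, expect to lose half to two-thirds of surface CCR7, up to nearly half of CCL19-specific migration, and about a third of allogeneic CD4 T cell activation. CD83, CD86, HLA-DR and CD25 also fall, by amounts that vary between donors, and the cells make less IL-12p70 and more IL-10 on CD40L restimulation.

Surface CCR7 falls because the cells make less of its mRNA and protein, and this loss probably explains the poorer migration. IL-4 may interfere with TNF-α signaling or suppress the cells' own PGE₂, but omitting it helps either way.

Even 1 ng/mL IL-4 lowers CCR7, so carryover could matter and washing is a sensible precaution. Do not substitute IL-13, which also suppresses CCR7.

IL-4 still belongs in the five-day differentiation and in cultures meant to stay immature. For TNF-α maturation in serum-free medium or with patients' cells, omit it as a precaution. It probably has little effect on CCR7 during LPS or soluble CD40L maturation, and its effect in PGE₂-containing cocktails is not established. With those stimuli, mature washed cells from two or three donors with and without IL-4, and omit it if it lowers CCR7.

To assess maturation, stain CCR7 alongside CD83, because CD83 falls much less and can hide the deficit. One way to measure chemotaxis is for five hours across 8 µm pores toward 500–1000 ng/mL CCL19 or CCL21. Subtract each condition's own migration toward medium alone. After TNF-α alone, detectable IL-12p70 requires a second stimulus, such as 250 ng/mL soluble CD40L for 24 hours.

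For maturation with TNF-α alone, collect the immature cells and remove the differentiation medium, for example by washing thoroughly in RPMI. Then culture them for 48 hours in fresh RPMI with 10% fetal calf serum, GM-CSF (for example, 1000 U/mL) and 20 ng/mL TNF-α. Leave IL-4 out of this medium, and expect two to three times as much surface CCR7 as you would get by keeping it.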